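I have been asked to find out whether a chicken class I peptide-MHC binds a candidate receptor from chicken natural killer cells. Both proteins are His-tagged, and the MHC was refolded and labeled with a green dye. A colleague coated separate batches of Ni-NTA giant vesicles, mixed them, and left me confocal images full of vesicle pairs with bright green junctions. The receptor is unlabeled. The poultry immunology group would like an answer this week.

Before calling this binding, I need to know what the MHC does alone. Refolded, labeled mouse and human class I complexes can stick vesicles together and gather at the junction, so a dead receptor could give these pictures. That evidence comes from one laboratory, and I cannot assume it holds for chicken protein. I will have to measure it.

I will image MHC-only vesicles at my colleague's loading, with CD58 alone as a negative control and CD2 vesicles plus CD58 vesicles as a positive one. After subtracting background, I will divide each junction's mean intensity by the sum of the two free-membrane intensities. Mere overlap gives 1, and a lipid dye should stay near that value.

Then I will repeat the mixture with a far-red lipid marking the receptor vesicles, so that I can score MHC–MHC and MHC–receptor junctions separately across three preparations. Reproducible enrichment at mixed junctions would support binding. If only MHC–MHC pairs light up, these images give the group no evidence for their candidate.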